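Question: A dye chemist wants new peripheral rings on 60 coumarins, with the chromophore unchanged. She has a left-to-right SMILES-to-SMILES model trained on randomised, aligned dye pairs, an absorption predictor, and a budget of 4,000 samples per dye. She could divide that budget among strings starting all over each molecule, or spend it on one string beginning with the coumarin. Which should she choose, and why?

Model answer: The options describe identical molecules and differ in which part is read first. That can matter whenever training inputs and outputs tend to share a beginning, because a model writing in sequence probably learns to reproduce the start and make its changes further along.

Scattered starting points sound like a route to variety. However, many would fall in peripheral rings, protecting those rings and leaving the chromophore open to alteration. Much of the variety would then consist of molecules that are no longer coumarins. Core-first writing has only limited support, from ligands, and its advantage over random starts is unmeasured, so this is a suspicion to test.

She should provisionally choose the second option and write the shared core first. Merely starting on a coumarin atom is insufficient, since the string may turn straight into a substituent. She should repeatedly renumber the atoms, write non-canonical strings, and select one that opens with the coumarin and completes it soonest. Sampling can begin at temperature 1.2. On a handful of dyes, she should run both options at the full 4,000 samples, and confirm that the core-first string yields both more intact chromophores and more distinct scaffolds containing them.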